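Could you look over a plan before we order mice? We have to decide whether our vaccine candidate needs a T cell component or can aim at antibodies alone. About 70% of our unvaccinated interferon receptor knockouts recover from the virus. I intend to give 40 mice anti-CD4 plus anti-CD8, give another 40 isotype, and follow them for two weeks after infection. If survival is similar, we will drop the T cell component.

Add CD4-only and CD8-only depletion groups to this first experiment. A lone subset can cause damage, so mice missing both may survive like controls while mice missing one die more often. Your comparison could wrongly dismiss T cells.

Use about 25 per group, which detects only large drops, and compare each depletion with isotype by log-rank at 0.05/3. Keep depleting for three weeks, weigh daily, and measure tissue virus in survivors before dropping anything. Several models show no such reversal, so let your four groups establish whether yours does.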